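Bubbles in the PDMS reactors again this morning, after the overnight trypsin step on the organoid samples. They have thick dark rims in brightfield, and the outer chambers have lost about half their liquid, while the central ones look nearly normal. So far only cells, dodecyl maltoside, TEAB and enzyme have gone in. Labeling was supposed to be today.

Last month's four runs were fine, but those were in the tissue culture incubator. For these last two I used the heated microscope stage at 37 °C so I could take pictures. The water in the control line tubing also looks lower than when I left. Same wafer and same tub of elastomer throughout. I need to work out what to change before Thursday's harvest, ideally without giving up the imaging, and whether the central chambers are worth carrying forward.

This is almost certainly evaporation through the PDMS. The incubator was humid, but the stage is dry, so water escapes, edges first, and air replaces it. You can keep imaging.

1. Use a humidified stage-top chamber, or a sealed clear box with wet wipes. Warm the lid to prevent fogging.
2. Humidify the chip overnight beforehand, and keep a pool of water on top, clear of the ports.
3. Top up the control lines with degassed water. Their drop fits evaporation, but check the fittings for leaks.
4. Before Thursday, run buffer overnight on the stage and compare edge and central chambers, aiming for under 10% loss. If it fails, digest in the incubator and image before and after.

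The central chambers are worth labeling today. First clear any bubbles by feeding TEAB at a few psi against closed outlets, so the tag has room to enter. Record positions and check missed cleavages and reporter totals against last month's runs, doing the same for the previous stage run.

Keep the outer chambers out of that plex, since their digestion and recovery may differ. If they are irreplaceable, refill with TEAB and fresh trypsin, digest for two to three hours in the incubator, and label them separately.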